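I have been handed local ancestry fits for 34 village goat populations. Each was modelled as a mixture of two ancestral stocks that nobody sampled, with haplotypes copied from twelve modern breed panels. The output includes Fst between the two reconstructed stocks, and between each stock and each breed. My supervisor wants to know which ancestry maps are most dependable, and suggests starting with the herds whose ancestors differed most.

The model only sees those ancestors through the breeds. If every breed is equally related to both, even very different stocks blur together, so source Fst may say almost nothing about accuracy. I need the panel contrast, Rst. With F for Fst and stocks a and b, I will average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over breeds p, then rank the herds. Low scorers may be overconfident. Rst is a modest indicator with limited evidence behind it, so I will check it by simulating mixtures with the true sources withheld from the donors.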